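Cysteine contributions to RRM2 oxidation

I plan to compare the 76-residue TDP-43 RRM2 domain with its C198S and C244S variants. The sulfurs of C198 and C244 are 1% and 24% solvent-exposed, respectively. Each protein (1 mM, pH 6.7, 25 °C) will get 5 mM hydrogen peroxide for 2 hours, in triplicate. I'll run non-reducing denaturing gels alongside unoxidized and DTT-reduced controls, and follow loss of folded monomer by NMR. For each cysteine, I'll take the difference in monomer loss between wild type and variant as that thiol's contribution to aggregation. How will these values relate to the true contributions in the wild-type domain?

Native NMR intensity falls with unfolding, dimerization or aggregation, so it reports fold stability as well as thiol chemistry. Subtraction isolates a thiol only if serine changes nothing else.

That is doubtful at C198. Burying a polar hydroxyl typically costs roughly 1 to 2 kcal/mol, increasing the unfolded population about five- to thirtyfold. The protein could look fully folded in untreated and reduced controls, yet expose the partly shielded C244 more often and unravel more readily once disulfide-linked. Even if the C198 thiol contributed nothing, C198S could therefore lose more monomer than wild type. Substitution at C244 should be gentler.

The contributions are also coupled. C244 probably reacts first, with subsequent opening exposing C198 for further crosslinking. Single-cysteine variants can form only covalent dimers, so monomer loss can persist while disulfide polymerization is abolished.

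The values will thus not be true, additive contributions. The C198 difference will probably underestimate its role and may be zero or negative, while the C244 difference will include downstream reactions of C198. Measure variant stabilities by denaturation or hydrogen exchange, compare C198A, and follow each cysteine's oxidation in wild type by differential alkylation and mass spectrometry.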